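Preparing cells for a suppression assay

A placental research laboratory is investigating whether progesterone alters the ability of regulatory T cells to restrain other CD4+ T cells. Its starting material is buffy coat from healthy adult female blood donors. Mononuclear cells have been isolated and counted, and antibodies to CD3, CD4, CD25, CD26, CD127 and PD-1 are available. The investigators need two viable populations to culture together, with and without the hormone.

Surface markers only stand in for FOXP3, and their reliability depends on the tissue supplying the cells. In human term decidua, some Tregs express CD127, so a CD25-high CD26-low gate is preferred. Conventional cells there are taken broadly as CD25-low/intermediate, which retains PD-1-high cells that are probably effectors. Reports on that approach are not uniform, and anyone adopting it should verify it locally.

Here the cells come from buffy coat. Although the research question concerns pregnancy, the material is blood, and the hormone will be added only after sorting. The standard gates therefore apply.

1. Stain with a viability dye and antibodies to CD3, CD4, CD25 and CD127. Prepare compensation controls, together with fluorescence-minus-one controls for the last two markers.
2. Select lymphocytes by scatter, remove doublets and dead cells, and gate CD3-positive CD4-positive events.
3. Display CD25 against CD127, and draw the Treg gate around CD25-high CD127-low cells.
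4. Draw the responder gate around CD25-low CD127-positive cells, leaving space between the populations.
5. Fix and permeabilise a spare surface-stained aliquot, and stain it for FOXP3 and Helios. Divide the double-positive count inside the Treg gate by the total count in that gate to obtain purity. Divide it by all double-positive CD4+ cells to obtain recovery. Adjust the boundary with both in mind.
6. Sort into culture medium, and repeat the intracellular stain on a small portion of each fraction.
7. Label responders with a proliferation dye and stimulate them alone and with graded numbers of Tregs, adding progesterone or vehicle.

Neither CD26 nor PD-1 is needed for this preparation. The gates would need reconsidering if the project later moved to cells extracted from decidua.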